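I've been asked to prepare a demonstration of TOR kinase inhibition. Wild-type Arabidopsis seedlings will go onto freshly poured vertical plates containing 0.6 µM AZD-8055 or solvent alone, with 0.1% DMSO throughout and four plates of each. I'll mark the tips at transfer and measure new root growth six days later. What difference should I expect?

One number will cover nearly a week of response. That misleads when a treatment wears off partway, because the recovered days get averaged with the affected ones. Rapamycin hits this same kinase, and at 10 µM on plates its effect can disappear in a day or two, possibly through precipitation. With that drug I'd need daily marks and same-day solvent ratios to find when it was working.

But the dilution requires recovery, and I'm using AZD-8055, which gives sustained inhibition in these seedlings. The total therefore represents its effect fairly.

About 0.6 µM halves root growth, so I expect treated roots to add roughly half the control length. I'll scan once on day six and divide mean treated growth by mean control growth.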